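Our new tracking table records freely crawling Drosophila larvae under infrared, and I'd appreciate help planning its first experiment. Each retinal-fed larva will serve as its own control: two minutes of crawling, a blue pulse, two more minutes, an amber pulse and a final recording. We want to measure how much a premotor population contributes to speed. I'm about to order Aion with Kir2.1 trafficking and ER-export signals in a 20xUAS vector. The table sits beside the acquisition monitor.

Order the 5xUAS version, and add driver-only and effector-only larvae to your schedule. At 20xUAS, Aion with these signals can compromise behavior before any pulse. A larva could start slow, slow further and recover to its original slow pace. Using it as its own control would give a convincing trace and an underestimated effect.

Begin by comparing pre-pulse speed across the three genotypes, all fed retinal. If the experimental larvae differ, enclose the table and cover the monitor, since a slow channel accumulates dim light over minutes. Deliver 595 nm light and record again. A remaining deficit means that expression should come down.

Once speeds match, run your sequence, opening with roughly 5 seconds of 460 nm light at 8 mW/cm² and closing at 595 nm. Support for 5xUAS is limited to nociceptive interneurons, so check inhibition against GtACR1 with your driver. Add UAS copies only if silencing stays weak despite sufficient retinal and light.

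For similarly tagged KCR1, you would instead begin with the validated 20xUAS lines, keeping the same controls.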